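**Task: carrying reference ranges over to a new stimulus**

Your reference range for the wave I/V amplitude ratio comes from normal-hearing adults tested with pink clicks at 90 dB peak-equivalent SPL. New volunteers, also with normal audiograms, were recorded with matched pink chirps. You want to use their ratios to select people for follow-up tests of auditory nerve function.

These ratios arise from apical gain combined with basal loss. Loud chirps probably desynchronize the base's responses to low and high frequencies, and pink weighting deepens the loss without increasing percentage apical gain. Wave V grows modestly and the more basal wave I barely at all, so healthy ratios can look low.

Collect chirp-specific norms before selecting anyone, since time-shifted click data omit the loss. Evidence is limited, so check it by deriving highpass-masked bands for both stimuli, aligning them, and calculating 100 × (chirp − click)/click from integrated absolute amplitudes. Look for negative basal values.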